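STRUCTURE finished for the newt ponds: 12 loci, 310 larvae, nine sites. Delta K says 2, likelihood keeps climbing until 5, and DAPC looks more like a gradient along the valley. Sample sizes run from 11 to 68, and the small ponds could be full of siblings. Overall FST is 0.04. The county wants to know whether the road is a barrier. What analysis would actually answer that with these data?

Test whether ponds on opposite sides of the road are more different than same-side ponds a similar distance apart. Choosing K won't answer that, and your results could simply reflect isolation by distance plus families.

- Identify full siblings in COLONY, then run the analysis both with everyone and with one or two larvae per well-supported family.
- Calculate pairwise Weir and Cockerham FST, and plot FST/(1 − FST) against distance along the valley, marking pairs that cross the road. A barrier should lift those above the rest.
- Fit an MLPE mixed model, which accounts for pairs sharing ponds, with distance alone and then distance plus road. Report the road effect and its confidence interval. Avoid partial Mantel tests, which are prone to false positives.
- Drop each pond in turn, and try dummy barriers elsewhere along the valley to see whether the road stands out.

With nine ponds, power is limited, especially if only one or two lie on one side. A road a few decades old may also have left little genetic signal, so simulate a complete barrier of that age to see whether you could detect it.

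If you find nothing, tell the county that no genetic effect was detected, but a barrier remains possible. Drift fences and roadkill counts during spring migration would measure current crossings more directly.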